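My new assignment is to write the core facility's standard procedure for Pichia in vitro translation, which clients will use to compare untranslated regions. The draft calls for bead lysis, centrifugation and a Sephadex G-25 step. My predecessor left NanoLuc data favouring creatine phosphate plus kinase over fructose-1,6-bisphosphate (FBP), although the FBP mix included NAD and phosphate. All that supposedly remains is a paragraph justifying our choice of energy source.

I cannot write that paragraph yet, because every sample went over G-25. The resin separates proteins from small metabolites, probably including some that glycolysis needs to make ATP from FBP. The kinase system has no such dependence. It is tempting to think the NAD and phosphate covered this, but supplying them apparently does not make up for filtration.

What matters most is trying a preparation that never touches a column or dialysis membrane. There, FBP may go from loser to winner, at around twice the creatine yield. That figure is not well established, so our own batches must decide.

I will split a fresh clarified lysate, filter one share, and cross the two shares with the two energy sources. Starting conditions will be 35% lysate and 20 mM substrate, with NanoLuc throughout and template-free controls.

In the unfiltered share, I will then try all eight combinations of 0.33 mM NAD, 0.15 mM cyclic AMP and 20 mM phosphate in triplicate, keeping only what helps. NAD may actually hurt. After adjusting FBP jointly with magnesium, potassium, buffer and nucleotides, and tuning the creatine mix separately, I will verify the winner in independent lysates. The procedure will specify processing and fuel as a pair.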